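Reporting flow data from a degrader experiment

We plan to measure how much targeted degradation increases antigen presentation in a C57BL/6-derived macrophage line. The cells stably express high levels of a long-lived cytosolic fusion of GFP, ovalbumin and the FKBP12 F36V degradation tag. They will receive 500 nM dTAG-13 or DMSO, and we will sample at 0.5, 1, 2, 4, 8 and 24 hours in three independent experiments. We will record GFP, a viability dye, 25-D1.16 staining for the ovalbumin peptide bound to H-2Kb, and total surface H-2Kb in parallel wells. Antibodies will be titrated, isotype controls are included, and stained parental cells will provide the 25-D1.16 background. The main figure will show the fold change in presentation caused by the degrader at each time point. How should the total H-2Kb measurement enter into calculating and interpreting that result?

The ovalbumin peptide will probably occupy only a small fraction of surface H-2Kb, so the two stains answer different questions. The 25-D1.16 signal tracks how many specific complexes a T cell could encounter, while dividing by total H-2Kb tracks their share of the display. Degrading an abundant protein could itself alter peptide supply and H-2Kb export, so that division might remove part of the effect you want. It would also add noise from a separate well.

Total H-2Kb is still useful for interpretation. If it stays flat while 25-D1.16 rises, a general increase in class I is an unlikely explanation. If both rise proportionally, presentation has increased, but you cannot attribute that specifically to greater ovalbumin peptide supply. Dead cells and antibody excess are lesser worries given your viability dye and titrations, and parallel wells prevent the two antibodies from competing.

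The bigger risk to your fold change is GFP. Your DMSO cells will stay very bright, your treated cells will dim over the time course, and your parental cells have none. If 25-D1.16 is read in PE off the blue laser, any residual spillover will inflate the DMSO signal most, and parental subtraction will not remove it. That could shrink the apparent effect or distort its timing, while overcompensation could exaggerate it. This matters particularly because a long-lived protein may give little baseline presentation, leaving a small denominator that is sensitive to slight errors.

The parental background may also move. The antibody can bind weakly to H-2Kb carrying other peptides, so any drug effect on class I could raise that background, which an isotype would miss.

I would keep total H-2Kb out of the calculation and plot its own fold change in a companion panel, and I am confident that fits your question. For each experiment and time, divide the background-subtracted 25-D1.16 median with dTAG-13 by the corresponding DMSO value, then summarize the three ratios on a log scale. Where DMSO is indistinguishable from background, report the difference instead. Take two precautions: read 25-D1.16 in a red-laser channel such as APC, where GFP should contribute negligibly, and give the parental cells the same drug or vehicle for the same time, so that each condition has its own background.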